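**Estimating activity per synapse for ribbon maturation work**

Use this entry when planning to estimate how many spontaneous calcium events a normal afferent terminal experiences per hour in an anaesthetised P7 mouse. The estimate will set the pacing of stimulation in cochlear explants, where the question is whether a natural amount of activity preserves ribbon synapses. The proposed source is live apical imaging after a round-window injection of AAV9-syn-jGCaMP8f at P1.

A schedule copied straight from injected pups would deliver roughly a tenth of the stimuli of one based on transgenic GCaMP6. Treat that as an order of magnitude, because the underlying counts come from different lines.

1. Obtain the baseline from Snap25-GCaMP6s or NeuroD1-Cre; floxed GCaMP6f pups. This choice has the largest effect on the schedule. The virus is useful for spotting near-complete silencing against identically injected controls, which is a different task.

2. Record for at least five minutes per field, because events are intermittent.

3. Calculate hourly rate as 60 × events ÷ minutes recorded. Average within pups first, so that one heavily sampled animal cannot dominate.

4. Do not substitute viral counts multiplied by ten. The ratio is too loose for calibration, and the idea that faint labelling conceals small events is only the most plausible of several.

5. Allow for undetected events, since the transgenic capture rate has not been determined. Set the main schedule from the transgenic value and include a faster pacing condition.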